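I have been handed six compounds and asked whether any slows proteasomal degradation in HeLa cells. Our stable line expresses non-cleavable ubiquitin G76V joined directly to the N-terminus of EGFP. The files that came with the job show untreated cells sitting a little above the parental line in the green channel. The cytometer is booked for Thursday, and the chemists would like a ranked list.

Can I take dim cells to mean little protein? I would doubt it if non-cleavable NEDD8 sat directly ahead of GFP. That fusion is nearly dark in mammalian cells, so it can pile up with little change in signal, and it needs a spacer and a check of fluorescence per unit of protein. But the domain in our line is ubiquitin. Ubiquitin-GFP fluoresces, and its accumulation is routinely read by flow. I will use the line as it stands.

First, I will seed equal numbers of cells so that they are still subconfluent on Thursday, including parental cells for background.

Second, I will treat triplicate wells with a dilution series of each compound, keeping DMSO constant. Each plate gets vehicle wells and a positive control of 10 µM MG132, all for six hours. Parental cells get the compounds too, in case any is itself fluorescent.

Third, I will harvest the cells, add a viability dye and collect about 10,000 live single cells per well at fixed detector settings, with the positive control on scale.

Fourth, I will subtract the matching parental mean from each reporter mean. From these corrected values, the response as a percentage of the positive control is 100 × (compound − vehicle)/(MG132 − vehicle).

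Fifth, I will plot response against dose, flag doses that kill many cells, and repeat the experiment on separate days. I will rank the compounds by the concentration needed to reach a common response level.

Finally, I will follow up hits in the ordinary way, with a cycloheximide chase to distinguish slower degradation from increased synthesis, and a proteasome activity assay if the chemists want to locate the block. The ranking itself can come straight from the flow data.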